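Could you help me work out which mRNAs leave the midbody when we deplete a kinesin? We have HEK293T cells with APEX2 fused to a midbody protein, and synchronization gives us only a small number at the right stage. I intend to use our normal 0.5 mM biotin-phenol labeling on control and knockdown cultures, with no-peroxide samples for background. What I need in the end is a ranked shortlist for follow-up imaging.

Your ranking depends on capturing enough RNA, because sparse libraries make transcripts seem to vanish by chance. Your probe dose was designed for proteins and gives away RNA yield.

1. Switch to 5 mM biotin-aniline. Simply using tenfold more biotin-phenol would contaminate the shortlist with off-target RNA.
2. Load for 30 minutes at 37°C, pulse with 1 mM peroxide for 10 seconds, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Proceed directly to extraction, DNase and streptavidin capture.
3. Your own gain is unknown, so first try biotin-aniline at 0.5 and 5 mM. Adopt 5 mM if RT-qPCR recovery of a known midbody transcript rises while its ratio to XIST recovery holds.
4. Label a cytosolic APEX2 line identically, with and without knockdown. No-peroxide samples cannot distinguish residents from cytosolic bystanders.
5. Define midbody mRNAs by enrichment over that reference, using an ROC cutoff from known positives and negatives.
6. Rank them by loss of enrichment across knockdown replicates, and test the leaders by single-molecule FISH.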